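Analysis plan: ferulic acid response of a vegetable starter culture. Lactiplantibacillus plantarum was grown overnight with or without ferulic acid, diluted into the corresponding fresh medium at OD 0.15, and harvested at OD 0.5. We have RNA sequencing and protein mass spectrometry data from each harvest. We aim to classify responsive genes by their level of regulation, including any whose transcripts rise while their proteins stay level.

Measure the discordant proteins in each overnight culture before classifying any gene as post-transcriptionally regulated. Inocula supplied 30% of harvested biomass, and stationary controls can induce the treatment's targets even more strongly than treated overnights do. Neither matched media nor absent stationary-phase markers excludes this.

For stable proteins, we will compare observed ratios with (0.3T + 0.7r)/(0.3C + 0.7), where r is the mRNA ratio and T and C are treated and control inoculum levels relative to steadily growing controls. Genes that fit will be reported as transcriptionally induced, with protein differences plausibly masked by carryover.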